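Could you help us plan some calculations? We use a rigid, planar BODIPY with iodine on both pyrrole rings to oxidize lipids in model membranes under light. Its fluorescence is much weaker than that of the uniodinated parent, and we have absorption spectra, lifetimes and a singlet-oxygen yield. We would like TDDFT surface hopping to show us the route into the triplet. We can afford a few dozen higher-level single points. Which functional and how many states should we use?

Spend those single points on finding the iodine lone-pair (nπ*) states. Although far above your absorbing state, they are its strong spin–orbit partners, while neighbouring ππ* triplets barely couple to it. Choosing by your spectra would probably favour B3LYP, which can misplace these charge-transfer states downward by over 1 eV.

1. Run ADC(2) at the ground-state minimum. Begin with ten singlets and ten triplets, and extend until nπ* states from both iodines and the lowest C–I σ* states emerge.
2. Run your candidate functionals, including M06-2X and BHLYP, with an identical triple-zeta basis and iodine pseudopotential. Use Tamm–Dancoff if your trajectories will.
3. Align states by orbital character. Drop any functional with much too low nπ* or σ* energies, then rank the others across both manifolds. Tolerate a blue-shifted S1.
4. Propagate enough states to cover the large couplings.
5. Recheck energies and couplings toward the excited-state minimum and along out-of-plane bends, which increase ππ* coupling.

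Support for these functionals is narrow, and none is likely to track ADC(2) closely, so let your own comparison decide.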